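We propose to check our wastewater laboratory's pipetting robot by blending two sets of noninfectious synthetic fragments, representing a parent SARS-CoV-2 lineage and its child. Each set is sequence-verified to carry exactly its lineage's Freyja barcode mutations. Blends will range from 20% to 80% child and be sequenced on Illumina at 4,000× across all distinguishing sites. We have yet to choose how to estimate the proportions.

Most reviewers would ask whether the minor component will be detectable, but 20% at this depth supplies about 800 reads per site.

I looked longer at using fixed signatures for close relatives, since a false constraint corrupts whatever remains adjustable. A polymer film that slides as it flattens, for instance, is assigned too low a viscosity if the model prohibits sliding. In sewage, genomes carry mutations beyond their barcodes, shifting abundance between neighbours, which is why one fits haplotypes before summing lineages.

That bias requires a mismatch between the templates and their barcodes, and your verified fragments have none. The constraint is simply true of these blends. Use standard Freyja, and compare its proportions with those the robot was told to dispense.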